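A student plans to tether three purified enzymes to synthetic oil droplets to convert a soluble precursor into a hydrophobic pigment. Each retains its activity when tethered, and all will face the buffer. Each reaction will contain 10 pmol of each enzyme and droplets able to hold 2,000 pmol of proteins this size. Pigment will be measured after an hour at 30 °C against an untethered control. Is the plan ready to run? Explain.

Model answer: Damage from tethering is the obvious concern, but all three enzymes are stated to remain active. The plan also puts several proteins on one surface, and wherever demand approaches a fixed capacity, one occupant gains only at another's expense.

This probably explains why anchoring several enzymes on yeast lipid droplets can give much less product than anchoring the best alone. The penalty is not seen in every laboratory. In cells, one therefore screens single anchors and their orientations, beginning with the enzyme that has the most hydrophobic substrate, and checks combinations against the winner.

Such competition needs a shortage of room. Here the total load is 30 pmol, or 1.5% of capacity, so nearly all the surface stays vacant with every enzyme bound. The student should tether all three together and run the comparison as written.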